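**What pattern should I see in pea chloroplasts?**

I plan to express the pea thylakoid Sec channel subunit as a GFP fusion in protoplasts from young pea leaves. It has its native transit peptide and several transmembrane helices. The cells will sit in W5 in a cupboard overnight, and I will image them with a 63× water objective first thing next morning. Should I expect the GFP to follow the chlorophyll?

**Best answer**

You are predicting a destination from a sequence, although getting there takes more than one transport step. A cell can make a molecule perfectly well and leave it in the wrong compartment. People who use Cas13 against cytoplasmic RNA meet this when guide RNAs made from the usual promoter linger in the nucleus, making sound guides seem ineffective.

Your fusion could similarly enter the chloroplast and get no further than the stroma. Being hydrophobic does not prevent that. You would see GFP matching chlorophyll poorly, and might decide that the pea protein lives elsewhere.

I would suspect the cupboard. The Arabidopsis counterpart, SCY1, stays stromal in dark-incubated protoplasts but reaches thylakoids in illuminated ones. Insertion probably needs the stronger proton motive force that light provides, though I cannot promise that pea behaves alike.

Divide the transfection, giving half 12 hours under the plants' growth light during their normal day, and half darkness at the same temperature. Include a stromal marker in both conditions. If pea shares the requirement, expect a chlorophyll correlation near zero in darkness and roughly 0.7 in light, with the marker staying distinct. In that case, trust the illuminated cells for the destination.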